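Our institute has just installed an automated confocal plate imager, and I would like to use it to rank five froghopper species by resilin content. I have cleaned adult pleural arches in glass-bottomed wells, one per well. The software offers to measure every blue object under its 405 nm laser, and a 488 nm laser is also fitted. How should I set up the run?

That automatic measurement would count cuticle as resilin, so heavily built species could wrongly rank highest. Chitinous cuticle itself gives off blue light at 405 nm.

Photograph the arches under wide-field ultraviolet, then fill the wells with 0.01 mg/ml Acridine Orange and 1% Triton X-100 in PBS overnight. Rinse, and program two channels: 488 nm with 520–580 nm detection, and 405 nm with 410–465 nm detection. Have the software define resilin from the first, above the level in unstained wells, and cuticle from what remains in the second. The dye can bind other materials, so check each species against its photographs.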